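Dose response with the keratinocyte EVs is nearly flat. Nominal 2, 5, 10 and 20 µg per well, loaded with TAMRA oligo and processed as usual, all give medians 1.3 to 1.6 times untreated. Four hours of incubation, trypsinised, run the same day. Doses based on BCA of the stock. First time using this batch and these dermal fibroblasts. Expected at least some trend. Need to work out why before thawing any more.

My best bet is that much less material reached the wells than the nominal doses suggest. If the usual processing includes ultracentrifugation after loading, one spin can lose nearly all of a prep this small. BCA of the stock ignores such losses, and a new batch may contain plenty of non-vesicle protein. All four doses could be near the detection floor, with the small shift coming from residual free oligo.

Before thawing more, I'll read any leftover loaded prep against a TAMRA oligo standard curve, with and without detergent to check quenching, and compare particle counts with any thawed stock. Few particles would mean dropping the cleanup. Plenty of particles with little fluorescence would point to loading, so I'd try a cholesterol-tagged oligo. If doses were processed separately, uneven recovery could also flatten the curve.

If the prep is bright, the fibroblasts or detection come next. They can be quite autofluorescent, and four hours may be early. Lipofecting the oligo will test detection without using EVs, ideally with 561 nm excitation. Saturation seems unlikely with so little signal.

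Then I'll thaw one aliquot, load it as a single batch and dose it unwashed, comparing 4 and 24 hours. I'll subtract the signal from the same total oligo without EVs at each dose, since most probably stays free. If free oligo enters readily, as a cholesterol-tagged one would, I'll scale up, use a small size exclusion column and dose by what I recover. I'll also include previously used cells at the top dose. If only those cells respond, the fibroblasts are the limitation.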